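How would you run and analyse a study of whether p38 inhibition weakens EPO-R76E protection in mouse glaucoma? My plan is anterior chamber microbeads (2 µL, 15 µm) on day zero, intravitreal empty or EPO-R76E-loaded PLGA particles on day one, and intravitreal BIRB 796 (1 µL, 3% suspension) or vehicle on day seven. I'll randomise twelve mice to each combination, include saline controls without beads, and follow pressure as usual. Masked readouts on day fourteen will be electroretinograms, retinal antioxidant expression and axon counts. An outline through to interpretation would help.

This is a two-by-two factorial experiment. If p38 contributes to protection, the advantage of EPO-R76E over empty particles should shrink with BIRB 796.

One might wonder whether the day-seven puncture could alter pressure and hence the injury. A microlitre is appreciable in a mouse eye, but the spike or leak is usually brief, while bead obstruction lasts for weeks. All four groups also receive the same punctures and volumes on the same days. To bias the comparison, injection would have to cause a sustained pressure difference between arms, which is unlikely and would appear in your tonometry. The vehicle injection already provides the right control.

Run it as planned. Record baseline pressure, then measure every two or three days at a consistent time, including before the day-seven injection. Give the saline controls matching empty-particle and vehicle injections, and define exclusions for lens injury or failed pressure elevation in advance. On day fourteen, record electroretinograms including the photopic negative response or scotopic threshold response, which reflect ganglion cell function. Then collect optic nerves and retinas, reserving some lysate to confirm inhibition through downstream MK2 or HSP27 phosphorylation.

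Treat the mouse as the experimental unit and name one primary outcome, such as axon count. Fit particle type, inhibitor and their interaction, and report cumulative pressure for each group. The key estimate is the EPO-R76E benefit with vehicle minus its benefit with inhibitor, with a confidence interval. Twelve per group is better suited to detecting a large loss of protection than a subtle one.

First confirm that beads cause damage and EPO-R76E reduces it. A smaller benefit under inhibition supports a p38 contribution during the second week, and blunted antioxidant expression would suggest a route. Preserved benefit despite confirmed inhibition argues against a major requirement in that window. Your design supports these comparisons as it stands.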